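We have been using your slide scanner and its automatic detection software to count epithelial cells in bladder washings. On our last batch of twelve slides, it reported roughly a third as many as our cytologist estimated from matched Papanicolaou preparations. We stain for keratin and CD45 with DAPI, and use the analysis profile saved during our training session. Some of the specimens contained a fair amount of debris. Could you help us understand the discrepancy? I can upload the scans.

Yes, please upload the scans, with the saved analysis profile and your cytologist's estimates. My first suspicion is that the profile is rejecting or merging real cells, particularly if it was set up on cleaner samples or cultured cells. Please remove patient identifiers, and include the best and worst matching slides.

These are the causes I would check, in order:

- The detection settings may not suit washings. Urothelial clusters can be counted as one object or rejected, and large umbrella or squamous cells can exceed size limits. Widen the size and shape limits, and split clusters by their DAPI nuclei, allowing for multinucleated umbrella cells.
- Debris may be interfering. It can raise automatic thresholds, mislead autofocus or fluoresce in the CD45 channel, so that epithelial cells are excluded as leukocytes. Use local background correction, review the CD45 cutoff and rescan blurred areas with focus points placed on cells.
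- The preparations may contain different numbers of cells. Cells detach during immunostaining, and visual estimates are approximate. Compare counts per millilitre of original specimen, and use charged or coated slides if cells are being lost.
- Keratin staining may be weak, especially in degenerate cells. Fix specimens promptly, and check that your antibody covers keratins 7, 8, 18 or 19.

The quickest test is to count about 200 epithelial cells by eye in randomly chosen fields on each of three scans, then compare with the detection overlay, including rejected objects. If you find about three times the software's count, the problem is in the analysis. If you agree with the software, look at preparation or staining. Many large nuclei without keratin suggest staining, whereas few nuclei suggest cell loss or unequal input.

Make changes in a copy of the profile and verify them on slides you did not use for tuning. Analysis problems can usually be corrected without rescanning. Until then, treat these counts as provisional and count heavily clustered specimens manually.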